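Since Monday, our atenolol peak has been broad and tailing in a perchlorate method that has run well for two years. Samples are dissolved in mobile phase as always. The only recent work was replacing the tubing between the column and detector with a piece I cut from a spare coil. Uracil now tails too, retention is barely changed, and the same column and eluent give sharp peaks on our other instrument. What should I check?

Check the new tubing and its two connections, because you have almost certainly added dead volume there. Uracil is barely retained, so its tailing points to the flow path, and the other instrument has cleared your column and eluent.

The likeliest fault is a gap where the tube is not fully seated or was cut at an angle. Stop the pump, undo both ends and look for slanted, burred or crushed tips. Recut PEEK with a proper cutter, then hold it firmly against the bottom of the port while tightening. For steel, use a precut length and new ferrules, since a swaged ferrule cannot be repositioned.

The other candidate is a wider bore, which is easy to miss because the outside diameter looks identical. Check the coil's label, as color codes vary. You want about 0.17 mm (0.007 inch) for a 4.6 mm column, or 0.12 mm (0.005 inch) or less for a 2.1 mm column, kept short. A 30 cm length holds about 7 µL at 0.17 mm, but nearly 60 µL at 0.5 mm.

Inject uracil after each change and compare its width and tailing with a run from before Monday. If it still tails, borrow the outlet tubing from your other instrument and seat it with fresh fingertight fittings. Once atenolol passes system suitability, review everything run since the swap.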